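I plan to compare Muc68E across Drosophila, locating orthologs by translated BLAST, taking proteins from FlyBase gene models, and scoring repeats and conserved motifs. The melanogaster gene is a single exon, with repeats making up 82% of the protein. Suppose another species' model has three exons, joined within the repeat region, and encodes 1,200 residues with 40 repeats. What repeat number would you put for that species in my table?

The two counts may not be measuring the same thing. Your melanogaster count comes from one continuous reading frame, whereas the other depends on splice sites that were probably predicted computationally. Gene finders handle long tandem repeats badly and can label coding repeats as introns, or insert introns to bypass frameshifts and assembly gaps. Two real intron gains are possible, but both falling within the repeats of a gene that is intronless in melanogaster makes an annotation artefact more likely.

That error would not cancel across species, because it removes repeats only from the split models. At roughly 25 residues per repeat, every 750 bases wrongly spliced out would hide ten repeats, enough to suggest a contraction that never happened.

I would not enter 40 as the species' repeat number. For now, put "at least 40, model unverified", and expect the true count to be higher. Translate the genomic sequence across both supposed introns in all three frames. If the repeats continue in frame, count them across the whole open reading frame and use that number. If you find gaps or frameshifts, keep the lower bound until long reads resolve them. Accept 40 only if the introns lack coding repeats and uniquely mapped transcript reads support both junctions.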